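To join two cysteines in a purified protein, a biochemist often adds hydrogen peroxide. Pairs on the surface bond readily. Pairs buried inside can stay mostly unbonded for days, however close together they sit, probably because the folded protein shuts the peroxide out.

An embryologist has similar trouble when soaking a whole mouse embryo in probes for RNA. A weakly expressed gene can look silent in the dense tissue of the face, although frozen sections reveal it. Possibly the probes never get in. In both cases, what looks like a property of the target may be a failure of delivery.

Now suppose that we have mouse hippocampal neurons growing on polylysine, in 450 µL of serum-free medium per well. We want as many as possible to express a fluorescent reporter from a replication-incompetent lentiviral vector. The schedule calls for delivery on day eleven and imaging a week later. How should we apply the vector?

Think about the journey. A bulky particle must reach cells that have had eleven days to surround themselves with secretions. Whenever something stands between an agent and its target, the best sheltered targets seem unresponsive.

Our peroxide, or our probe, is the vector. Our protein fold, or dense tissue, is the hyaluronan-rich matrix that maturing neurons build. We risk leaving perfectly transducible neurons dark, and blaming the promoter.

We can't section cells that must stay alive, but we can loosen their coat. In rat cortical cultures, the matrix appears to limit vector access, and hyaluronidase at 10–30 U/mL raises transduction without detectable extra death. For mouse hippocampus that is a suspicion, so compare 0, 10 and 30 U/mL in sister wells. Dissolve fresh enzyme in medium at three times the final strength, add it as one-third of the volume along with the vector, and leave both for at least 48 hours. Check death at three and seven days, and choose the harmless dose that labels the largest fraction of neurons.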